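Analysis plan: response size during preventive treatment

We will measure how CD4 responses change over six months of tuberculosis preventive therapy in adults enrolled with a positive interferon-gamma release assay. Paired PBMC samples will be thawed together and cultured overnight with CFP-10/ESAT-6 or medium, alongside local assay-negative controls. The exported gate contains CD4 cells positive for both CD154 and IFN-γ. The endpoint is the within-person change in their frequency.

We will subtract the medium frequency from the stimulated frequency at each visit, retain all values, and compare visits with a Wilcoxon signed-rank test.

Subtraction can overcount sensitised people when CD154 alone, with its high overnight background, determines positivity. Our gate already requires a cytokine, and sensitisation was established at enrolment, so ordinary subtraction suits this endpoint without a responder filter.

Because laboratories report differing experience with CD154, routine quality review will confirm that double-positive frequencies are low in medium wells and negative controls.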